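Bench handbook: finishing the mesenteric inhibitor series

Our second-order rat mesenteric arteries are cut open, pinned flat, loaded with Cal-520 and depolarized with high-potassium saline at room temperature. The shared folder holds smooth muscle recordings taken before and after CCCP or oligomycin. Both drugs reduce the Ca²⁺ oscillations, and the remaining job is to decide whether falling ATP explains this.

1. Run vehicle and both drugs separately, with and without 10 µM MitoTEMPO. This antioxidant matters because oligomycin can mimic CCCP by generating reactive oxygen species (ROS).
2. Measure total ROS as well as superoxide, which alone can miss the increase.
3. Compare each rat's inhibition (1 − after/before) between antioxidant conditions. Rescue confined to oligomycin indicates an oxidative contribution that CCCP does not share.
4. Before blaming ATP for leftover inhibition, confirm that ROS stayed down and assay ATP.
5. Establish the rescue yourself, because other groups report mixed results.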